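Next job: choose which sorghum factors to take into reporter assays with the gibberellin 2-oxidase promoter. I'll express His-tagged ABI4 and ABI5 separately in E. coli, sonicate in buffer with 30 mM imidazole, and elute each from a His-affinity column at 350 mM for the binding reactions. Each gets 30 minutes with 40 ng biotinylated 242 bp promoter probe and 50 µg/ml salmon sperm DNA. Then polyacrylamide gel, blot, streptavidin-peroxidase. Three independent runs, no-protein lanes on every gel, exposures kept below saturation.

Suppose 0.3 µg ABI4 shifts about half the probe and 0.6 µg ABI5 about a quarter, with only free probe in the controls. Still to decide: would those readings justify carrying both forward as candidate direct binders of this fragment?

A no-protein lane differs from a test lane by more than the sorghum factor. It lacks whatever E. coli proteins co-elute and, unless matched, the elution buffer. Neither contribution cancels in the comparison, so each needs sizing up.

Host DNA-binding proteins could survive a single affinity step. However, 40 ng of probe is about 0.25 pmol, and an assumed 20 µl reaction contains 1 µg of salmon sperm DNA, a 25-fold mass excess. An indiscriminate contaminant would spend most of its capacity on that competitor, so shifting a quarter to half of the probe would take roughly a few picomoles. The entire protein addition is only roughly 10 to 20 pmol. The contaminant would therefore need to be a major component or strongly prefer this fragment. Loading in 30 mM imidazole makes the former unlikely if expression is reasonable, and there is no particular reason to expect the latter.

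Carried-over imidazole would be diluted to some tens of millimolar if the eluate makes up a small part of the reaction. That could alter binding strength or band shape, but it would hardly create a distinct retarded complex.

The factors themselves could also bind without much sequence preference, since they are in substantial molar excess over probe. The competitor limits this without excluding it. Even so, both belong to established DNA-binding families, and the claim being made is only that they are candidates.

Those readings would justify carrying both ABI4 and ABI5 into reporter assays, provided the shifts are reproducible bands within the gel. They would not establish that ABI4 binds more tightly, because the active fractions and oligomeric states may differ. An empty-vector eluate and competition with unlabelled wild-type and motif-mutated fragments would support a later claim of specific binding, but the reporter work need not wait for them.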